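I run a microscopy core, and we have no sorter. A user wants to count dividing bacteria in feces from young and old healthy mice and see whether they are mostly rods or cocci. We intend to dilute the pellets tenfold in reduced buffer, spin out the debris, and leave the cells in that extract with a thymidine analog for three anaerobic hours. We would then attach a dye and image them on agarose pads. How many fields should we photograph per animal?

Change the incubation before counting fields. Diluted fecal extract yields virtually no EdU-positive bacteria, probably because it does not sustain DNA synthesis, and extra images cannot recover a missing label. Combine one part extract with one part reduced, hemin-containing BHI for the three-hour pulse. This should approach pure-broth labeling, although the evidence is narrow, so image a broth-only tube and a clicked no-EdU tube for both ages. Then divide your desired positive count by the background-corrected positives per field. Tell your user that the images show capacity to replicate in this mixture.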